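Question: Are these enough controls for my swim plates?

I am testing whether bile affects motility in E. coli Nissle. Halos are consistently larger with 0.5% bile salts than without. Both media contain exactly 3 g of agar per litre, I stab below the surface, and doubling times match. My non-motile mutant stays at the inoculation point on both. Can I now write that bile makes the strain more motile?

Best answer: Not yet, because none of those controls tests the gel. Bile salts can weaken swim agar, even at 0.1%, and swimmers should advance more easily through it. Your mutant could stay put either way. The evidence is limited to one bile preparation and offers no correction factor, so place identical small beads on sterile plates at assay temperature and compare sinking over a fixed time.

Then move the treatment off the plate. Take mid-log cultures grown with and without bile, wash them gently, inoculate straight into one batch of bile-free agar, and read the halos early. Differences can no longer come from gel strength. However, cells may recover once the bile is gone, so a negative result leaves the question open.

I would trust microscopy most. Film cells grown and kept in each broth, and compare the fraction swimming and their speed, calculated as path length divided by time. With only your present data, write that spreading increased and that the cause is unresolved.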